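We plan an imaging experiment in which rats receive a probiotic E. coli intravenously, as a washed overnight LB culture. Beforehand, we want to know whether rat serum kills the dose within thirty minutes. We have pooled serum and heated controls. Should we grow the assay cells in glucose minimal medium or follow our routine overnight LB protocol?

Best answer. Whenever cultured cells represent cells elsewhere, ask whether their pasts match, because earlier conditions linger. Rat fat, for instance, can lose a hormone response in culture if its donor was fasted. With oral probiotics, cells killed after LB can multiply in serum after minimal medium, which appears to represent the gut better.

That problem needs a mismatch between the tested cells and those you care about. Yours enter the blood straight from LB, with no stay in the intestine, so there is none.

Use your routine LB protocol. Wash the cells as for dosing, add one part to nine parts normal or heated serum, and compare counts at zero and thirty minutes.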